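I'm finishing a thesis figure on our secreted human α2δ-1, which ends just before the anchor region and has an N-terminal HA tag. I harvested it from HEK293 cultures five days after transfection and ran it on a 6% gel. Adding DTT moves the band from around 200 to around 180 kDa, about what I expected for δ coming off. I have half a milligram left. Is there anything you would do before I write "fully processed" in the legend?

Yes, test it directly, because mostly uncleaved soluble α2δ-1 can give that same drop. Neither its direction nor its size shows that δ left.

Run reduced and unreduced samples on a gradient gel and blot with a δ-specific antibody, since HA stays with the large band regardless. Then compare intact masses with and without DTT. Processing should remove the δ signal and about 11 kDa plus glycans from the main species. If both remain after thorough reduction, write "predominantly uncleaved". For now, give both apparent sizes and say that processing is unconfirmed.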